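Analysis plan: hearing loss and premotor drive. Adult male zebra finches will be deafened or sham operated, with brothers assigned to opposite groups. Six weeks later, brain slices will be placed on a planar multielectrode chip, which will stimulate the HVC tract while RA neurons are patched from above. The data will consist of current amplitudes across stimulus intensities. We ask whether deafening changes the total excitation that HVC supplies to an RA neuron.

The primary analysis will use only obliquely cut slices. Although HVC and RA are similarly distant from the midline, their connecting axons can leave a straight parasagittal section, and no contact on the chip can drive a cell through a severed fiber.

Hemispheres will be mounted on a 26° incline, medial face against it and dorsal edge downhill, and sectioned at 300 µm.

Because the benefit has not been quantified, we will first compare flat and inclined hemispheres within pilot birds. The plane will be accepted if maximal evoked current rises while single-fiber current stays similar. Otherwise, we will verify the orientation and test adjacent angles. The geometry will then be locked, so that a difference in cutting is not mistaken for an effect of deafening.

The outcome will be the current at −70 mV, with fast inhibition blocked, that grows no further when stimulation about 1 mm dorsal to RA is tripled. We will average cells within birds, compare brothers and interpret amplitudes as lower bounds on intact input.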